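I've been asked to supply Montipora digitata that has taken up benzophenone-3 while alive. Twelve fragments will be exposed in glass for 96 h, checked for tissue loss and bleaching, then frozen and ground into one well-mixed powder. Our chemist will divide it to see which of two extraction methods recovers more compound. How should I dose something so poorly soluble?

The routine choice is a dimethylformamide (DMF) spike, and my health checks would catch only stress that ends in visible damage. Checks like that pass animals that react in some other way. Indeed, this coral can expel its digestive filaments at less than the usual 100 µL/L of DMF, while keeping its colour and tissue at far higher doses.

For that to mislead us, though, the answer must depend on the corals having been unstressed. Here both methods get the same powder. Whatever the solvent does to the animals, or even to their uptake, is present equally on both sides of the comparison.

So I'll dissolve the compound in DMF, spike within the usual limit, and harvest at 96 h.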